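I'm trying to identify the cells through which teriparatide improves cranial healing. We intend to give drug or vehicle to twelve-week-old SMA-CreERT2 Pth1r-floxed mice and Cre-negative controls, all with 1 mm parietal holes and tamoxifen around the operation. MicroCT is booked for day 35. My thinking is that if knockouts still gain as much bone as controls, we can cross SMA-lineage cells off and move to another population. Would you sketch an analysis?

The bone you will scan grows at three sites. Roughly a tenth of the new bone lies on the outer surface, three tenths at the leading edge and six tenths against the dura. Your driver labels the first two but few dural cells. Under PTH treatment, this deletion reduces outer and edge bone while dural bone changes little, and pooled microCT can come back negative. You could therefore cross off cells that do respond.

Make new bone area at those two targeted sites your primary endpoint. On day 35, preserve both sides of the skull, decalcify, and prepare 10 μm H&E sections sagittally through each hole's center. Let the cement line, stain and collagen orientation separate new bone from old. Draw separate outlines on top of the original cortex, ahead of the cut edge and underneath the original cortex, without stopping at the hole's margins.

Using all four groups, test genotype by treatment at each site. If the drug's gain over vehicle is smaller in knockouts at the targeted sites, conclude that SMA-lineage cells mediate part of its action.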